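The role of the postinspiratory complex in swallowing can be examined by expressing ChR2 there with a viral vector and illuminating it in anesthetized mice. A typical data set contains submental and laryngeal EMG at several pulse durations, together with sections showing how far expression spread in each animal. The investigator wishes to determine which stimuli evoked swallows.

Activity in both channels is insufficient evidence, since sparse, uneven expression can produce an imitation of swallowing. Measure peak order, and regress burst duration on pulse duration for each animal and pattern. True swallows peak first in the submental channel, outlive brief pulses, and keep a nearly constant duration. The imitation peaks first in the laryngeal channel, remains within the pulse, and lengthens with it. Report it as a distinct class, apart from both swallows and ordinary laryngeal activation. Because support for this pattern is limited, verify it against each animal's water-evoked swallows and histology.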